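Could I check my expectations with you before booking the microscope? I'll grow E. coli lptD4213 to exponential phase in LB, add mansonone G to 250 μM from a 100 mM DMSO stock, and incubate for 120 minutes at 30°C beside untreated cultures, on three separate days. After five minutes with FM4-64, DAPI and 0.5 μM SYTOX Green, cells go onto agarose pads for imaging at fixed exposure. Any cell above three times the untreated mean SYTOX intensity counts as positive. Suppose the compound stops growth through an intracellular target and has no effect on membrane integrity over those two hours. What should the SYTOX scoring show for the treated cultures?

Let's imagine that the treated cells score positive despite intact membranes, while the untreated cells look fine. One difference that control cannot see is the solvent. Diluting 100 mM to 250 μM gives us 0.25% DMSO. The lptD4213 defect makes the outer membrane leaky, but SYTOX must still cross the inner membrane, and damaging that would take roughly several percent DMSO or more. Matching the solvent is sensible, but it is very unlikely to change our result.

Next we could blame light from the compound itself. Mansonone G is a coloured quinone, but quinones generally fluoresce weakly, and it would have to triple the cellular green signal. That seems unlikely, and one treated sample without SYTOX would check it during the same session.

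Finally, arrested cells might compact their nucleoids, concentrating the faint background staining. This could nudge a few cells across a threshold set from dim controls. However, compaction adds little total signal, and an intact inner membrane should still exclude the dye during a five-minute stain. Truly permeabilized cells are usually far brighter than our threefold cutoff.

Under your assumption, we should therefore see treated cultures scoring about the same as untreated ones, with the great majority negative and, as a rough estimate, no more than a few percent positive. Growth arrest alone will not admit SYTOX Green, even if DAPI and FM4-64 show altered nucleoids or cell shapes. You can book the microscope on that expectation.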